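How long must you wait before nothing means no? Methane-producing cultures can consume the hydrocarbon hexadecane many weeks later when it is fully labelled with carbon-13. Nobody knows why. Harvest on the date that suits unlabelled bottles, and you may recover too little labelled DNA to identify the degraders.

Or take cancer cells given an inhibitor of the enzyme MTAP. Some lines look resistant at six days, when a sensitive line already responds, yet prove highly sensitive by twelve, possibly because they compensate at first by making more enzyme.

In both, the quicker case sets the clock.

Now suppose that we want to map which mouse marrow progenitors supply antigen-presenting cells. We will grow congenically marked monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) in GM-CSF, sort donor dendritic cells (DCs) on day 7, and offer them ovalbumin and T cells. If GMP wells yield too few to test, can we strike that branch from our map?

Notice that two starting materials face one deadline, and the slower will look incapable. MDPs are our unlabelled bottles and our promptly responding cancer line. GMPs are the stragglers, and we would erase a productive branch.

Here the timing is known. MDP-derived MHC II-high DCs peak by about day 7, whereas GMP-derived DCs peak after the second week and are mostly CD32b-positive. So give the GMPs three weeks, renewing half the GM-CSF medium every three to four days, and sort around days 16–21. Then test presentation, remembering that any difference from day-7 MDP-derived cells could reflect culture age as well as origin.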